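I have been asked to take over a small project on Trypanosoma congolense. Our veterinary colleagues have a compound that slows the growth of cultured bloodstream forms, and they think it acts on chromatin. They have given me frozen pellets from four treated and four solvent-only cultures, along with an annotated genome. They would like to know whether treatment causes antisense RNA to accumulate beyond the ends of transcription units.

My first thought is to order rRNA-depleted libraries, since they keep RNA with or without a tail. But keeping a transcript does not guarantee that I can see it change. In T. brucei, depletion recovers 10–100 times more resting antisense than poly(A) selection. It shows the widespread rise after histone H4v loss, yet misses the termination-site peaks that poly(A) selection shows after base J loss.

Dilution is the likely reason. If a share f rises k-fold, I observe 1 + f(k − 1), so a tenfold rise in 1% of the signal gives me just 1.09. Extra reads would not make that bigger. I cannot rely on poly(A) alone either, because it barely registers the H4v effect. This compound could mimic either defect, so here is my plan.

1. I will divide all eight RNA extracts between stranded oligo(dT) libraries and stranded, random-primed, depleted libraries, making sixteen.
2. I will count each strand along entire chromosomes in 5 kb windows every 1 kb, widening them if reads are scarce. Each unit's direction defines antisense, and head-to-tail readthrough will be sense.
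3. I will calculate reads per million mapped reads, then treated over control within each preparation. Scaling to total antisense or unit interiors would erase a uniform rise.
4. I will plot ratios against unit boundaries and score terminal peaks apart from unit-wide increases.
5. I will confirm that sense coverage holds steady and compare control antisense between preparations, since I do not know whether the T. brucei pattern holds here. RNA from J-null and H4v-null T. brucei and their parent, if available, would check the poly(A) and depleted workflows respectively.
6. I will label every result with its RNA fraction and inspect both before calling anything negative.

These are steady-state measurements, so I would need nascent RNA to distinguish readthrough from altered processing or stability.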